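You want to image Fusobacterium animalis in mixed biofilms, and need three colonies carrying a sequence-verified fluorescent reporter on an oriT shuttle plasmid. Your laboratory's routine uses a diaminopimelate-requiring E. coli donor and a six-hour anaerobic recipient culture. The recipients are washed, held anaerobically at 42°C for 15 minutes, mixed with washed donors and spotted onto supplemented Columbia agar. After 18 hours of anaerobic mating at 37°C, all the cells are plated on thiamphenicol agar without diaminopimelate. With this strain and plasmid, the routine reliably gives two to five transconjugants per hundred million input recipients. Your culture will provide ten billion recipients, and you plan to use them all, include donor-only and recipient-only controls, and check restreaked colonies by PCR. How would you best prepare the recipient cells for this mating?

Ten billion recipients at two to five transconjugants per hundred million should give me 200 to 500 colonies, and I need three. Even a tenfold shortfall would leave twenty to fifty. Those frequencies come from this strain and this plasmid, so they already include the losses from restriction, poor plasmid establishment and ordinary handling.

Could the colony count overstate what I will actually recover? Donors carry the resistance marker, but they cannot keep growing without diaminopimelate, and restreaking removes any help from carried-over nutrients. Spontaneously resistant recipients would also form colonies, but the recipient-only plate will show whether they are common, and they will lack the plasmid by PCR. Residual donor DNA could give a misleading PCR from the original plate, which is much less likely after restreaking. Some real transconjugants might carry a damaged reporter, but I will be sequencing them and should have plenty of alternatives.

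Scale could matter if I crowded all the cells into one spot or let a large pellet warm slowly, since either would change the conditions behind the known frequency. Using the usual volumes and cell densities across enough tubes, spots and plates avoids that. Oxygen exposure could kill recipients, but the routine keeps growth, heating and mating anaerobic, and its record suggests that the washing is tolerated. Whether the reporter fluoresces well in an anaerobic biofilm matters for the later imaging, but it does not affect a selection based on thiamphenicol.

I could try a different culture age or a stronger heat treatment, and one might improve transfer. It might also reduce viability, and finding out would cost time for colonies I have no use for. I do not even need to know how much the present heat step contributes, because the yield was established with it included.

I will prepare the recipients exactly as usual, growing them anaerobically for six hours, washing them and holding them anaerobically at 42°C for 15 minutes before mixing. I am very confident that this will provide three verified colonies.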